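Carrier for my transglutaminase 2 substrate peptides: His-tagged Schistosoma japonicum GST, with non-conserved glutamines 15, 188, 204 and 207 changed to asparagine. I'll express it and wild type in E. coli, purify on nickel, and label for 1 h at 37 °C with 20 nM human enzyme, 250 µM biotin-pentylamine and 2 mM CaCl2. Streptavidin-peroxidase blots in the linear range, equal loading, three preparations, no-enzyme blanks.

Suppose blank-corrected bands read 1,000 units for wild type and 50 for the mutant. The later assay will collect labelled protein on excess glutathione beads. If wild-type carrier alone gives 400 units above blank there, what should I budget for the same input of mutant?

Transglutaminase 2 attaches biotin-pentylamine to accessible glutamines and does not use asparagine. With equal loading and linear detection, the blots measure label per amount of carrier, so the mutant carries 50/1,000, or 5%, of the wild-type label.

That ratio transfers to the bead assay provided both proteins are captured similarly. Could the substitutions spoil folding or glutathione binding, which nickel purification would not reveal? It is unlikely. Each removes just one methylene group at a non-conserved position, three lie near the C terminus, and the conserved glutathione-contacting residues, including glutamine 67, are retained. Excess beads also make capture insensitive to a modest loss of affinity, and any loss would lower this background.

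I will budget 400 × 0.05, or **about 20 units above blank**, for the same input of mutant under the same labelling conditions. That is a rough figure, since the faint band is the less precise measurement. Signal from the peptide fusions clearly above this carrier-only level can be credited to the attached peptide.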